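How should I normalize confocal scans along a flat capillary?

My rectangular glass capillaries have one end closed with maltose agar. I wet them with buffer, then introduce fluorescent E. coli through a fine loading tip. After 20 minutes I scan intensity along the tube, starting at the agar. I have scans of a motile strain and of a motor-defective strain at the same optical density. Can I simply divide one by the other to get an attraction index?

That division can badly overstate attraction. Your loading probably leaves a pocket of cell-free buffer against the agar. Motile cells cross tens of micrometres in seconds, while motor-defective cells can take hours. Their scan would then show background near the agar, rising to a plateau, so you would be dividing by a region with no bacteria.

Use the motile strain in a capillary with plain buffer agar as your reference. A swimming mutant lacking Tar, tested against maltose, makes a good second reference. Scan all of them at 20 minutes and locate the agar face by transmitted light. Subtract background, bin at 10 µm or less, and scale each scan to its distant plateau. Your index is the scaled test signal over the scaled swimming reference, omitting bins with too few cells.

I am reasoning from thin evidence in a different chamber, so the gap is not guaranteed. Load cell-sized fluorescent beads against plain agar. An immediate dark zone that swimmers can enter points to a loading gap.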